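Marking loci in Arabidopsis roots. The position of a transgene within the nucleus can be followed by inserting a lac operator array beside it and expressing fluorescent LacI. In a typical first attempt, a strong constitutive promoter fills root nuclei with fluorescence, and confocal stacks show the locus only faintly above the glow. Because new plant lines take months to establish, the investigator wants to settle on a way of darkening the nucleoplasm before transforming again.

Use a weaker promoter and keep the fusion protein stable. Adding a degron also darkens the nucleoplasm, but it can strip the array, because a molecule destroyed on DNA leaves an empty site. The apparent dissociation constant becomes (koff + kdeg)/kon, where the terms are the rate constants for dissociation, degradation and association. For a slowly dissociating protein such as LacI, two lines with identical background can thus have very different spots.

Longer exposure seldom repairs the loss. When background shot noise dominates, a spot five times dimmer needs about 25 times the exposure.

To select a line, image roots spanning several expression levels at the same settings and depth, with unlabelled roots for autofluorescence. Plot background-subtracted spot intensity against the surrounding nuclear intensity, separately for each protein variant, and take the lowest expression near the plateau.

In yeast, a degron can cost roughly an order of magnitude in brightness below saturation. That estimate rests on narrow evidence and may not hold in plants, so judge any destabilised line against a stable one at matched background.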